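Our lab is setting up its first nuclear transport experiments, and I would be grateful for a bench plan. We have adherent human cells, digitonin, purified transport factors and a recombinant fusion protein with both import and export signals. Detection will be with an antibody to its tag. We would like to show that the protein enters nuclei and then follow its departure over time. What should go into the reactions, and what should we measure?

The ingredient you are most likely to leave out is 0.01% Triton X-100. Detergent-free buffer seems safest, but it can leave cargo coating the cytoplasmic remnants, where it obscures import and passes for export. Although 0.25% Triton opens nuclei, a dose 25 times lower can limit this coating while they remain closed to antibodies.

1. Treat the cells with digitonin and rinse it away.
2. Combine cargo, importin β1 and NTF2 at 1 µM each with 2 µM Ran and an energy-regenerating system in transport buffer. Include importin α if the signal is classical. Bring Triton to 0.01% from an intermediate stock.
3. Leave this on the cells for one hour at room temperature. Leptomycin B should not be necessary. Wash and fix the import samples.
4. Wash the export samples unfixed, and supply 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1 and energy, again with 0.01% Triton. Fix a series of time points.
5. Stain and analyze 30 or more cells per condition. Use the nuclear-to-cytoplasmic ratio for import and nuclear cargo over DNA stain for export.

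Experience with this additive is limited and qualitative, so make these checks before trusting the numbers.

6. Compare Triton with 1% BSA and with no blocker, keeping processing and exposure constant. BSA may leave slightly more background.
7. After the longest incubation, apply a PARP antibody without a permeabilization step. It should label a 0.25% Triton control and leave your experimental nuclei dark. Add a cargo-sized dextran test, since antibodies only probe the barrier at around 150 kDa.
8. Establish that entry requires receptors and energy, and that nuclei hold their cargo when export factors are withheld.

Keep the lowest-background condition that passes. For leaky nuclei, cut the Triton or fall back on 1% BSA, without assuming that 0.1% will do. Recheck if you change cells, label the cargo directly, or increase temperature, time or detergent. Omit Triton if background is already negligible, or if you turn to membrane proteins or passive permeability.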